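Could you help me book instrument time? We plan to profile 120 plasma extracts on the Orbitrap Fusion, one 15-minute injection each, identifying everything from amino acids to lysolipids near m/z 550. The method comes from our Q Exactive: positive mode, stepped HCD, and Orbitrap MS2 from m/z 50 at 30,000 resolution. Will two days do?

Your timetable assumes that one window can serve both very small and very large analytes. Settings that accommodate one extreme often sacrifice the other, because instruments rarely respond uniformly. Here the lysolipids could lose the heavy fragments needed for matching, while excellent amino acid spectra reassure you.

On the Fusion, HCD fragments beyond about five times the first mass can fade, probably from poor transmission. Your Q Exactive's start of 50 therefore puts precursors above 250 at risk.

Not every lab sees this, so book a short session first. Run light, middle and heavy standards from 50, 70, 85 and 100, at constant energy and ion filling, and compare absolute heavy-fragment intensities. If they recover, start near 85, or higher if the lysolipids require it. Amino acid fragments at 70, 72 and 84 then need their own validated scan from 50. If that takes a second injection, book four days.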